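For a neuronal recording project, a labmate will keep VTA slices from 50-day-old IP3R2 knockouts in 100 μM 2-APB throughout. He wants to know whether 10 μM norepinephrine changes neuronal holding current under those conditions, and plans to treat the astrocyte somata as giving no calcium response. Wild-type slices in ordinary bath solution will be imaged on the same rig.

His assumption is sound. With the knockout alone it would be unsafe, since most VTA somata can retain a sustained norepinephrine response about a third as high as wild-type oscillations, making size and shape the things to compare. However, his bath contains 100 μM 2-APB, which essentially abolishes that remainder.

Labs differ over whether wild types respond at all, so he should confirm this in the slices already scheduled before crediting silence to his treatment. He can proceed as planned and regard the treated knockout somata as unresponsive.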